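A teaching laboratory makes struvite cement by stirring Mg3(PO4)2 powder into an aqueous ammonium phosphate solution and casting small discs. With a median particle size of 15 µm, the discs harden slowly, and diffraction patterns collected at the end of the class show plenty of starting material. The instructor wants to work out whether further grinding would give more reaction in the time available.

Suppose each wetted grain of radius r dissolves inward at speed k. After time t its radius is r − kt, so the fraction consumed is X = 1 − (1 − kt/r)³. Early on, X is approximately 3kt/r, and halving the size roughly doubles the initial rate.

This reasoning assumes that water reaches every grain. It fails in water-free glycerol pastes, where fines apparently hinder incoming water and favour dittmarite. These grains are stirred into an aqueous solution, so they start wet. Grind finer as usual, and check working time and phase composition.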